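Phenylalanine differs from tyrosine by one hydroxyl group, so it is the standard substitute for preventing phosphorylation. In the tail of one bacterial kinase, that hydroxyl probably also grips a neighbouring subunit. Removing it can imitate phosphorylation, and reverse the inferred effect on polysaccharide production.

In dendritic cells, which display antigens to the immune system, lowering Sec22b is meant to cut one transport pathway. A separate set of antigen-processing endosomes can disappear as well, possibly because their cargo goes astray. In each case, a tool considered selective may owe its result to collateral damage.

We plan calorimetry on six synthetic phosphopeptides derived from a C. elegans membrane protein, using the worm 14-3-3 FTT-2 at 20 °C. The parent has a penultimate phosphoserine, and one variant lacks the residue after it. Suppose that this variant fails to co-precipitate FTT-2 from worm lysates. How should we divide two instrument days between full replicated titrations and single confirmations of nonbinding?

Sorting samples this way assumes that the mutation is selective, yet a part used twice can fail twice. Like the hydroxyl, the terminal residue may have another role, here in kinase recognition. As with the overlooked endosomes, nothing in the plan measures that role. A poorly phosphorylated variant could be booked as a nonbinder and denied the replicates it needs.

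In a mammalian channel, this deletion mimics a knockout and impairs phosphorylation, while phosphopeptide affinity drops only about 3- to 23-fold and still exceeds that of a working relative. The worm's numbers remain to be found.

1. Run the parent first, and provisionally assign the deletion 3 to 25 times its Kd.
2. Pilot the deletion on the first day, at concentrations suited to that estimate.
3. Reserve second-day replicates for it unless the pilot excludes useful binding.
4. Book separate phosphate-affinity gels of worm lysates, with phosphatase-treated and serine-to-alanine controls, to measure how much of each protein is phosphorylated.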